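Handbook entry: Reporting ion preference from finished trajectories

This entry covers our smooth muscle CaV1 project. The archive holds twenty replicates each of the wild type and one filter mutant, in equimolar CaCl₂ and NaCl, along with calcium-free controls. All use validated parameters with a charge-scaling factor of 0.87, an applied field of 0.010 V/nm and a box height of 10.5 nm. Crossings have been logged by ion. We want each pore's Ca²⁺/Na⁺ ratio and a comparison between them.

The standard analysis divides calcium crossings by sodium crossings, which misleads when a high voltage has been used to hurry sampling. Near 200 mV, a simulated pore can lose almost all its preference. Here, fELz = 0.87 × 0.010 × 10.5 gives 91 mV for both proteins. The voltage is low and matched, so use the standard analysis without new runs.

1. Discard equilibration and sum complete crossings across each protein's replicates. Pooling is appropriate because their conditions are identical.

2. Divide the calcium total by the sodium total. The salts are equimolar, so no concentration adjustment is needed.

3. Attach a 95% counting interval, because the rare sodium events limit precision. If none crossed, give a lower bound.

4. Compare sodium conductance and filter occupancy with the calcium-free controls, because this shows how strongly calcium blocks each pore.

5. Compare the two ratios directly and state that they apply at 91 mV. A difference beyond sampling uncertainty can be attributed to the mutation within this model.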